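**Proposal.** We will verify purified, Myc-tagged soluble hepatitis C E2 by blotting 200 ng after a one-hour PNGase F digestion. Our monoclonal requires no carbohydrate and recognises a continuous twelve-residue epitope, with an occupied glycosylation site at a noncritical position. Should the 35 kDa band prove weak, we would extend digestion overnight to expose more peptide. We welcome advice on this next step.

**Review.** Verification here rests on one recognition site inside a region that the preparation modifies. A probe established on one version of a molecule may be blind to another. In hybrid fruit flies, for instance, an antibody recognising only one parent's germ-cell marker makes populated ovary regions appear vacant.

The unfamiliar version here is digested E2, which carries aspartate in place of each glycosylated asparagine. Longer digestion could remove the last recognisable molecules, and you might discard a sound batch.

Please treat the overlap as grounds to anticipate a blank lane. PNGase F can eliminate binding even when carbohydrate is dispensable and the position noncritical, probably by introducing charge, although only one antibody supports this. Make your fallback a duplicate anti-Myc blot and a total-protein stain of the same digest, with an enzyme-only lane because PNGase F co-migrates. Include untreated and EndoH-treated E2, which keep the asparagine and may both be detected. If the stained backbone is Myc-positive, accept the digestion and use your monoclonal on untreated material.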